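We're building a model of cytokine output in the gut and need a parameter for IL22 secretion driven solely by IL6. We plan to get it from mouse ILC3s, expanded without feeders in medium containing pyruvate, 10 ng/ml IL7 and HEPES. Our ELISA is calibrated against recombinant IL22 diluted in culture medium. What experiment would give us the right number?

Most people would first ask about matrix effects in the ELISA, but your standards in medium cover that.

The harder problem is that you're assigning a number to one input while the culture supplies a second. When two inputs cooperate, the output has a share from each and a further share that needs both. A control lacking the test input never contains that joint share, so it can't take it away.

For you, the second input is IL7. Any cooperation would be folded into the IL6 parameter, and the model would overpredict IL22 wherever IL7 is scarce. The evidence comes from a single mouse T cell line, where IL7 does little alone but synergizes with IL6, so in ILC3s this is a suspicion.

Measure the two terms separately. Wash the cells into IL7-free medium and run IL6 at 0, 1, 10 and 50 ng/ml, with and without 10 ng/ml IL7. At 24 hours, measure IL22 and viable cells in every well. Fit your parameter to IL6 alone minus vehicle, per viable cell, and treat any additional rise in the IL7 arm, over its own baseline, as an interaction. Check both arms with 10 ng/ml IL23. If the deprived cells deteriorate, shorten the assay, or use the lowest IL7 dose that sustains them and label the parameter as conditional on it.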